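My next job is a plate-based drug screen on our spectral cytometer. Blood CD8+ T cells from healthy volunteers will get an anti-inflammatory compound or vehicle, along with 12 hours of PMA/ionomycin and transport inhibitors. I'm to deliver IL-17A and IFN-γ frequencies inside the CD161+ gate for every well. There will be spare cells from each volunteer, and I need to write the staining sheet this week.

My gate is the weak point, because this stimulation shrinks the surface CD161+ fraction. Staining after permeabilization yields extra positives, but the little evidence comes from fresh cells in treated HIV, and my volunteers may differ. I'll pilot both orders on matched stimulated and unstimulated cells. A steady surface frequency means I keep surface staining. If it drops, and the post-permeabilization stain brings stimulated cells closer to their unstimulated match while known negatives stay clean, I'll switch, reporting surface and intracellular CD161 together. If neither passes, I'll measure CD161 before stimulating, sorting on it for the subset readouts.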